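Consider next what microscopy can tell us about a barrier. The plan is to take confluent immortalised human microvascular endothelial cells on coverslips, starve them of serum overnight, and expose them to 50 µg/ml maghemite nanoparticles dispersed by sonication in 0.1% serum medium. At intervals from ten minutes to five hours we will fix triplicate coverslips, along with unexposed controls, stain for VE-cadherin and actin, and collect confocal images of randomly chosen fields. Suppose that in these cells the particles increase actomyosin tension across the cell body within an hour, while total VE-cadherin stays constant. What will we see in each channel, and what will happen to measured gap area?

I first want to know how much material reaches the cells. Under roughly 2 mm of medium, 50 µg/ml supplies 10 µg/cm², or about 100 pg for a cell covering 1,000 µm². Agglomerates a few hundred nanometres across settle and diffuse on the order of 0.1 mm in an hour, so I estimate several picograms per cell by then and a few tens by five hours. The supply won't run out, and contraction takes only minutes, so the sampling should catch the response as it builds.

Could that dose make holes by killing cells? One lost cell in a hundred would expose about 1% of the surface, so I take this seriously. However, maghemite is already oxidised, dissolves slowly and is usually tolerated at such loads for a few hours. Death would have to arrive within the first hour to compete with contraction, whereas uptake, iron release and injury generally take many hours. It would also leave cell-sized holes and condensed, rounded cells, which I could distinguish from slits between spread neighbours.

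Overnight starvation might loosen junctions too, but it would have to disrupt the monolayer badly to hide the response, and unexposed coverslips in the same medium will show that baseline.

I expect the actin channel to shift from a mainly cortical rim to prominent stress fibres crossing the cell body. As these pull on the junctions, VE-cadherin should change from continuous lines to jagged, interrupted segments, missing where neighbours separate and persisting at the remaining contacts. That is redistribution, fully compatible with a constant total. Measured gap area should rise above control, little at ten minutes and clearly by about an hour, and stay elevated for as long as the tension persists.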